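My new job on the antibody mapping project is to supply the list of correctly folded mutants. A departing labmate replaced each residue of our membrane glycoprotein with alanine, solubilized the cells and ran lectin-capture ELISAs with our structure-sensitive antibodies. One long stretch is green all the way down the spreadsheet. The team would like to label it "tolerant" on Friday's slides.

Green tells me that extracted, captured protein binds. Could the same stretch look fragile in membranes? It could, perhaps because preparation selects molecules or changes their exposed surfaces. The precedent is slim, but I can check directly. I will put those green mutants through flow cytometry after fixing and permeabilizing the cells, using titrated antibodies. In each format I will compute 100 × (mutant − mock)/(wild type − mock) and flag well-expressed mutants scoring below 50% across the whole panel. Meanwhile, Friday's slide will say "binds after solubilization and lectin capture."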